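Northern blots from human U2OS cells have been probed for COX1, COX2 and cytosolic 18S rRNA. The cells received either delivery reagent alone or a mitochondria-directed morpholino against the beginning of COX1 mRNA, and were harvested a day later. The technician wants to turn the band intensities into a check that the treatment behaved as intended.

Band intensity is proportional to abundance times loading. Dividing COX1 by 18S cancels loading, while dividing by COX2 also cancels mitochondria-wide changes. If both ratios fall relative to control, the loss is selective. Expecting constant bands is unsafe because this non-cleaving blocker can swiftly deplete COX1 mRNA in cells, unlike internal-site binding or silencing in isolated mitochondria. Blocked translation is the suspected cause, but labs disagree, without explanation, about how ribosome inhibitors affect this RNA. Blot each target in your own line, since transcripts differ, and confirm silencing by pulse-labeling proteins.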